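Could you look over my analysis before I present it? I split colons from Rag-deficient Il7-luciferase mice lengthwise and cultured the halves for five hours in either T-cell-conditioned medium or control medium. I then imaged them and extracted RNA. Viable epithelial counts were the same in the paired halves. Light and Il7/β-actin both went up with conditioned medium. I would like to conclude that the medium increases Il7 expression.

Go ahead with a standard paired analysis and report increased expression.

Light becomes misleading when producer number changes. Weeks after lymphopenic mice receive T cells, for example, IL-7 consumption reverses epithelial overgrowth and the colon dims. Normalization largely cancels that loss, so Il7/β-actin can rise, apparently through relief of IL-7 receptor-dependent repression. Reports of that pattern are mixed, so check it against crypt counts if you move on to transfers.

Your halves contain equal numbers of viable epithelial cells, which means that extra light can be read as extra activity per producer.

1. Calculate the treated-to-control ratio of background-subtracted light for each mouse.
2. Confirm that β-actin is stable, then calculate 2^(−ΔΔCt) using each mouse's control half as its calibrator.
3. Run paired tests on log light and ΔCt, and show both effects with confidence intervals.

No adjustment for tissue size is needed. These data do not identify the active ingredient in the medium or show how much IL-7 protein was released.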